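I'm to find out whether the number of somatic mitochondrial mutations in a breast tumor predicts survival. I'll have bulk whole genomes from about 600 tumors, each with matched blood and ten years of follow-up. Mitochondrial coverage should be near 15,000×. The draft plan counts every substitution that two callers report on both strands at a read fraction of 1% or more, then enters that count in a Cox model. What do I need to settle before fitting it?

The cutoff comes first, since it defines my predictor. A 1% call would rest on about 150 reads, which feels ample. Yet calling that low in bulk tumor genomes can bring in surplus T>G substitutions despite the depth, caller agreement, matched blood and both strands. They are suspected artifacts, though nobody has shown it, so a patient's count could be inflated by an unknown amount.

I'll keep those filters and require heteroplasmy above 5% in the tumor and below 1% in blood.

To justify anything lower, I'd plot strand-specific spectra for calls at 1–5% and above 5%, with the control region separate. I expect mainly heavy-strand C>T and light-strand T>C, with the bias reversed in the control region. If both groups look alike, I can lower the cutoff and confirm key calls in an independent library. Extra T>G or lost strand bias means I stay put.

Real mutations under 5% will drop out too, so I'll name the predictor "mutations above 5% heteroplasmy" and fit the survival model to that.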